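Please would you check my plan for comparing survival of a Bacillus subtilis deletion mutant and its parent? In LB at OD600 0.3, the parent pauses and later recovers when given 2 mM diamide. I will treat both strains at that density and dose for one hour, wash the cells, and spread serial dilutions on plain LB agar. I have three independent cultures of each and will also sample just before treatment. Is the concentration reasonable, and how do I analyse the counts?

Counts like these arise in two stages: cells experience the stress together in broth, and the survivors then form colonies under unstressed conditions.

A broth dose becomes misleading when diamide is put into the agar itself. Scattered cells probably cannot deplete it as a liquid population does, so colonies can fail at a much lower concentration. Your cells are washed and your plates are plain LB. The only exposure occurs in the medium and at the density where you established the dose, so keep 2 mM and count as usual.

Wash the before and after samples identically, and use plates with roughly 30 to 300 colonies. Calculate CFU/mL as colonies × dilution factor ÷ mL plated, allowing for any volume change during washing. For each culture, divide the treated value by its starting value. Compare the log10 ratios between strains, treating independent cultures as the replicates, and report the difference with a confidence interval.

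Ratios near one would simply indicate little net killing during that hour. Your conclusion will apply to this diamide exposure only.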